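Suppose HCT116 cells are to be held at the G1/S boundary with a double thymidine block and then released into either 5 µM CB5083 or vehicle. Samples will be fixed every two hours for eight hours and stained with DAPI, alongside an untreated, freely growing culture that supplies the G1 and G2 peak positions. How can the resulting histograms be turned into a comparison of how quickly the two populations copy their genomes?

These cells share a starting line, and that lets DNA content report distance traveled.

DAPI signal rises linearly with DNA. Call the G1 peak A and the G2 peak B. A cell that has copied a fraction f of its genome gives a signal D = A + f(B − A). Averaging over cells and rearranging gives

mean f = (mean D − A)/(B − A).

Until cells divide, the average rate of replication is therefore the increase in mean f divided by the time elapsed.

In an asynchronous culture, this reasoning fails because cells enter and leave every part of the histogram, which can hold its shape at very different speeds. Six hours of CB5083 leaves such a profile looking normal while S phase is badly delayed. There, one must create a trackable cohort by labeling with EdU before treatment.

Here the thymidine block has already supplied the cohort, so any delay will appear as a lagging peak. Calculate mean f from the DAPI histograms alone, plot it against time, and compare the slopes over the interval before the vehicle cells reach G2.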